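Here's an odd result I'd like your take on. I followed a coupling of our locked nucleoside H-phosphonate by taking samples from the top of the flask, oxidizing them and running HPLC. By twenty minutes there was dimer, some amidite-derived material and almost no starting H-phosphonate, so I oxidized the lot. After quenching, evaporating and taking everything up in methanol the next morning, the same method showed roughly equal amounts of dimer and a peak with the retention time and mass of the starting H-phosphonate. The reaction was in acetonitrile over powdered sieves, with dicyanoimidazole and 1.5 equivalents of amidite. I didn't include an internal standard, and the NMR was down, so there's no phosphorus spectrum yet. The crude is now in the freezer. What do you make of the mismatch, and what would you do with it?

My bet is that much of the H-phosphonate never dissolved. Hidden among the sieves, it escaped both coupling and your sampling, then dissolved in the methanol.

Less likely, incomplete oxidation left phosphite that cleaved during workup. Check your LCMS for dimer species 16 mass units light and increased amidite-derived fragments, and get a phosphorus spectrum when you can.

Filter the crude, wash the sieves well with methanol, and separate dimer from monomer on C18. Both should be usable, but recoupling the quenched mixture would waste amidite.

If the recovered monomer is a triethylammonium salt, the usual detritylation treatment may help it dissolve, even with no DMT to remove. Protecting groups permitting, give a small portion 10 minutes in wet 3% dichloroacetic acid in dichloromethane (9 equivalents of acid), add 18 equivalents of pyridine, and co-evaporate three times from dry acetonitrile. It should need no further activator.

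Otherwise, co-evaporate from dry pyridine and try dry pyridine or DMF as a co-solvent. Either way, get a clear acetonitrile solution without sieves before the amidite goes in. Include an internal standard such as biphenyl, and compare against a fully dissolved time-zero sample so that missing material shows up.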